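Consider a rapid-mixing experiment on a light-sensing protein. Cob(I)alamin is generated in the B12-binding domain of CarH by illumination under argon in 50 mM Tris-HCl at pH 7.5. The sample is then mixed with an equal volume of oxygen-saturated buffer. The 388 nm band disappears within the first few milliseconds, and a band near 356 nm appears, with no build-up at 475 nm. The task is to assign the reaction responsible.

Buffer choice matters when CarH is kept anaerobic, because Co(I) then turns into Co(II) over about an hour in Tris and more slowly in phosphate. Here, however, oxygen was supplied in the second solution. The slow anaerobic process contributes essentially nothing within milliseconds, and its product is absent. The ordinary assignment is therefore correct: oxygen oxidises Co(I) to Co(III), which absorbs at 352–359 nm. Report that reaction with the mixing conditions, giving only an upper limit on the lifetime if it falls within the instrument's dead time. Changing to phosphate would not rescue this sample.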